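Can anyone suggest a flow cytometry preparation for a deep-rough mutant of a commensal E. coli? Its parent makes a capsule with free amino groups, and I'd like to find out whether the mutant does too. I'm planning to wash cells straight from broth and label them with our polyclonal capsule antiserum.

Start by fixing them before any wash. Deep-rough Shigella sonnei ΔgalU, whose capsule also has free amino groups, stains weakly and unpredictably alive but brightly with polyclonal Phase I antiserum once fixed. A dim live sample therefore wouldn't show that your mutant lacks capsule.

The benefit is unproven in your E. coli, so check that a fixed polymer-negative strain and an unrelated antiserum both read negative. Collect at OD600 0.5, dilute to 2 × 10^7 CFU/mL in PBS containing 0.5% formalin, shake overnight at room temperature, and then wash and label.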